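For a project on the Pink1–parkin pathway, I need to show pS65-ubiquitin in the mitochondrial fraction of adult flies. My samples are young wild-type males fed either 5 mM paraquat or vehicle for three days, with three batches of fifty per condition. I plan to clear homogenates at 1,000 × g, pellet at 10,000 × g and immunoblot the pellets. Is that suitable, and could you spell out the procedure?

Yes, go ahead with that preparation. Crude enrichment becomes misleading when measuring the basal build-up in parkin-null flies, where the mark lies on chronically damaged, swollen mitochondria that probably escape the usual pellet. That comparison needs whole-animal lysate. Your flies are wild types responding to paraquat, and mitochondrial fractions recover that induced signal well enough for blotting.

1. Prepare a cold, detergent-free isolation buffer, such as 250 mM sucrose, 10 mM Tris pH 7.4 and 1 mM EGTA. Add protease and phosphatase inhibitors just before use.
2. Homogenise each batch in about 1 mL with a chilled Dounce homogeniser. Use the same number of strokes throughout, and handle treated and vehicle samples side by side.
3. Spin at 1,000 × g for 5 minutes at 4 °C to remove cuticle, nuclei and unbroken tissue. Move the supernatant to a clean tube, repeating if debris carries over.
4. Collect the mitochondria at 10,000 × g for 10 minutes at 4 °C.
5. Resuspend the pellet gently in isolation buffer and pellet it again to wash away cytosol.
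6. Dissolve it in a small volume of RIPA with inhibitors, clear insoluble material and measure the protein concentration.
7. Load equal amounts, around 30 µg, in LDS sample buffer, keeping all six samples on one gel.
8. After transfer, record a total-protein stain and probe for pS65-Ub. Probe for ATP5A and a cytosolic marker as routine checks of fraction quality.
9. Divide each lane's pS65-Ub signal by its total protein, and compare conditions using the batches as replicates.

You should see a ladder or smear after paraquat and very little with vehicle. A blank vehicle lane is normal, as young wild types carry only traces. Because the antibody can give nonspecific bands, verify once that the deubiquitinase USP2 removes the induced signal.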